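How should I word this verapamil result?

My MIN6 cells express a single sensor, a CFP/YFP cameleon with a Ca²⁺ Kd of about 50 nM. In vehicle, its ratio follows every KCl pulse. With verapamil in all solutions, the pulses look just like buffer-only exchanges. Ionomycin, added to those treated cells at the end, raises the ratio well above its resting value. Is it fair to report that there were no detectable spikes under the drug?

A hasty report of absent spikes can mistake an indicator's detection limit for a silent cell. That happens with sensors such as early RCaMPs, whose Kd near 1 μM lets small surviving spikes pass unseen. Such a result needs checking with a high-affinity indicator.

Your sensor already has a Kd of about 50 nM, which suits small rises near resting Ca²⁺. The remaining worry would be saturation at rest, but ionomycin raised the ratio in the treated cells, so it had room to respond. Your reading is sound, and you need no additional indicator.

Finish the analysis in the ordinary way. Subtract background from each channel, divide yellow by cyan, and normalize to the baseline before stimulation. Apply one criterion to both groups, counting only reversible rises that coincide with a pulse and exceed the buffer-only changes.

Then write, "No KCl-evoked Ca²⁺ spikes were detectable under verapamil." Give the sensor's name and Kd, and show the vehicle and ionomycin traces. Keep the word "detectable," since every sensor has a limit.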